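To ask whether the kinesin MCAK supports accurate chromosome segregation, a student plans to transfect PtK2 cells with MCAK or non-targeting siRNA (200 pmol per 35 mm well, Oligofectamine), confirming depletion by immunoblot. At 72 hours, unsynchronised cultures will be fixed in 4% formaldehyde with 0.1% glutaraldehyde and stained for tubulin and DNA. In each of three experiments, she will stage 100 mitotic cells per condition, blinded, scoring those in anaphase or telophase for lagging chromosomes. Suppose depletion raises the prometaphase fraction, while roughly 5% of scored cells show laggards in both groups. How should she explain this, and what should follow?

She should report that depletion increases the prometaphase fraction, consistent with delayed chromosome alignment, but that its effect on segregation remains unresolved. The matching 5% values do not show that MCAK is dispensable.

Could these snapshots have missed a real defect? They easily could. Of 100 mitotic cells, perhaps 20 to 30 will be in anaphase or telophase, and fewer when prometaphase cells accumulate. Five percent therefore means about one cell per experiment, or roughly three to five per condition overall. With such counts, even a doubling or tripling could go undetected. Including telophase further weakens the test, because a chromosome that trails in anaphase can rejoin the main mass and be scored as normal. Blinding and the immunoblot solve neither problem.

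She should next seek out anaphase cells specifically, scoring a few hundred per condition across the experiments, with a kinetochore stain to identify true laggards and telophase counted separately. Live imaging of labelled chromosomes would also capture transient lagging and show whether prometaphase really lasts longer.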